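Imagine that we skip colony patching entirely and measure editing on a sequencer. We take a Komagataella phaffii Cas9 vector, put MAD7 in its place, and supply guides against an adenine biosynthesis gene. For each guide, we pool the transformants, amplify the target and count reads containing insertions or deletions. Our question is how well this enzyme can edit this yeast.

However deeply you sequence, you are measuring the construct you happened to build. Did the SV40 nuclear localization signal come along from Cas9? That alone can lower MAD7 editing by a factor of ten or more. So put the host's Set7 signal on the C terminus instead, and run both versions side by side across several human-codon genes, keeping the guide fixed. You need that grid because the two choices interact and Set7's record is still slim. Count colonies before pooling, too. And don't expect yeast-preferred codons to save you, since they can cost you both transformants and edits.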